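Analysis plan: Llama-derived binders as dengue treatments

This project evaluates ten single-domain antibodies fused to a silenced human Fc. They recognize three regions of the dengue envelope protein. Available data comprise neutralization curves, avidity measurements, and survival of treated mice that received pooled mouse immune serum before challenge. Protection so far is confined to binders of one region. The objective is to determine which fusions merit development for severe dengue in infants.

**Primary comparison.** Retention will depend on survival in mice given human immune serum, analyzed separately for at least two donors. Protection appears to require some competition with enhancing antibodies, whose repertoire differs by species. Selecting on the existing survival data could therefore exclude an entire useful class of binders.

**Sera.** We will obtain convalescent samples from primary infections with serotypes different from the challenge virus. Each sample's peak enhancing dilution will be established on K562 cells bearing FcγRIIA.

**Culture measurement.** Virus will spend 30–45 minutes with serum at that dilution, followed by a similar interval with fusion protein in a twofold series starting at 2,000 ng/mL. Cells will then be added, and infection will be counted by flow cytometry after 48 hours.

**Predictor.** Relative infection equals percent infected with serum and fusion, divided by percent infected with serum only. Values under about 0.5 at 1,000 ng/mL will provisionally predict protection but will never decide exclusion alone. Neutralization and avidity will be compared only within epitope classes, since they predict poorly between them.

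**Animal measurement.** Every serum will have its own dose pilot. Mice will receive serum on day −1, sublethal challenge on day 0, and treatment on day 1. Each donor block will contain all ten fusions, a nonbinding Fc-silenced control, and an established protective antibody. Another group will receive nonimmune human serum.

**Validity.** Nonimmune and positive-control animals must survive, and enhanced animals given the nonbinder must reach humane endpoints. We will plot survival against relative infection by donor and revise the threshold where they conflict.

**Secondary analyses.** Mouse-serum survival will only rank retained fusions. A lethal virus-only arm will verify basic activity.

**Limitations.** The approach rests on sparse evidence from conventional antibodies, so its threshold may not suit these smaller proteins. Human serum may merely be less demanding. Neither model has clinical validation, and findings may not extend to secondary infection.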